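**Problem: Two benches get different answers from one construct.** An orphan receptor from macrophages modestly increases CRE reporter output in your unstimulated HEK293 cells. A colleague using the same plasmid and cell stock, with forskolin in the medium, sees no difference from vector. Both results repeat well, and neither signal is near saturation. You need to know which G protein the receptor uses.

Both results may be right. A receptor activating Gs and Gi together can raise, preserve or lower the signal as background cyclase stimulation increases. Run receptor titrations side by side with no, low and high forskolin, starting at 0, 5 and 50 µM, each normalized to its own vector control. Then block Gi/o with pertussis toxin at low forskolin and look for a rise above vector. Separately, look for suppression in Gαs/olf knockout cells, after checking that they still respond to forskolin. Finding both supports dual coupling.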